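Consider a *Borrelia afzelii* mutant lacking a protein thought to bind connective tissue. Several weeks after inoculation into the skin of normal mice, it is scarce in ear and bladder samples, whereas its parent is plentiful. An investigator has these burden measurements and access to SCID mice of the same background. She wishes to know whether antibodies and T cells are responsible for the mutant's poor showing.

Her most consequential choice is the inoculum. A dose chosen in normal mice may be so generous in SCID mice that a defective strain reaches the parent's burden. The apparent rescue then exaggerates the role of immunity. A deficit on the order of a hundredfold can be invisible at a dose only ten times higher. Saturation of the tissues is the probable cause, but it is untested, and the evidence is too narrow to supply doses for every system.

She should therefore titrate both strains in SCID mice, including the usual dose and at least one tenfold reduction. She needs a dose at which the parent infects consistently, well above the assay's limit, and the strains differ. Confirmation takes roughly ten new mice per group and a complemented mutant. Doses showing no difference are reported too.

A surviving defect demonstrates a contribution independent of adaptive immunity, such as attachment, without excluding an additional evasive role. Immune dependence becomes believable when equivalence extends to near the parent's infectious threshold and the defect in normal mice arises with the adaptive response. If the usual dose already separates the strains in SCID mice, showing persistence requires no titration.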